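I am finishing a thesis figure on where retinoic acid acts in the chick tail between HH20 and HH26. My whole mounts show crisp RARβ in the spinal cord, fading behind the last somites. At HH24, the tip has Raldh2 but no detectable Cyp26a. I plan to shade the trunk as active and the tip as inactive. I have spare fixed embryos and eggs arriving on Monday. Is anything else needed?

That shading would label a signalling tissue as inactive. RARβ is a poor reporter in the late tailbud, and your crisp spinal cord shows only that the probe works.

Stain the spare embryos for Crabp2, a target with DR1/DR2 elements in place of RARβ's DR5. An antisense probe spanning the roughly 414-base coding region with short flanks is enough. Verify that the clone is not Crabp1. Cut medial sagittal, lateral sagittal and transverse sections. Look for mesoderm progenitor staining early, spreading into the neural chordoneural hinge by HH24, with distal notochord clear until a few cells stain around HH26.

Use Monday's eggs to show that this staining needs retinoic acid in the tail itself. Explant HH19-22 buds for 24 hours with 5 µM RAR and RXR antagonists, 1-10 µM disulfiram, or vehicle, then develop them side by side. Both treatments should weaken Crabp2. Prepare several per condition, since about a quarter may show no clear antagonist effect.

Shade the validated domain, and describe it in the legend as qualitative.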